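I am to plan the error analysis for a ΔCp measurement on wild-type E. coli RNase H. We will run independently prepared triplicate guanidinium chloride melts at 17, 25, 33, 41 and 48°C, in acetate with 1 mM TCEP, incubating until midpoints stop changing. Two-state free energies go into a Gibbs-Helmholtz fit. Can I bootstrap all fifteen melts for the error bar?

Incomplete equilibration would be most people's first thought, but waiting for steady midpoints covers that. What gives me pause is resampling under a model that is itself held fixed: if it is wrong, every resample shifts the free parameters alike. Dating an evolutionary tree around a wrongly fixed root similarly distorts its branch durations, even with the right mutation rate.

For that to happen, though, the model must fail somewhere in my data. This protein's known failure is below 15°C, where apparent ΔG flattens through an unexplained, cysteine-dependent effect that TCEP doesn't prevent. Points there would give me a tight interval around too small a ΔCp. Our coldest melt is at 17°C, so we have none.

All fifteen stay in. I'll resample replicates within each temperature, refit in kelvin each time, glance at the residuals as always, and report ΔCp with its bootstrap interval.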